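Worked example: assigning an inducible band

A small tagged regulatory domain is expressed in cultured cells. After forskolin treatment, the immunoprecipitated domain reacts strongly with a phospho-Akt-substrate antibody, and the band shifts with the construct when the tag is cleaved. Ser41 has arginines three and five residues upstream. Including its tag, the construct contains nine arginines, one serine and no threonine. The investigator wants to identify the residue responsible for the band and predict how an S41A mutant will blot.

Akt-substrate antibodies tolerate partial motifs, including PKA-type sites that lack the −5 arginine. When a stimulus phosphorylates several serines or threonines preceded by basic residues, a band is therefore likely to survive mutation of the best match. That requires more than one acceptor residue. Here Ser41 is the only serine or threonine in the construct, so the additional arginines cannot create another site. The ordinary prediction holds: S41A should abolish the band, and one mutant is enough.

1. Make S41A and verify the construct by sequencing.
2. Express wild type and mutant in parallel, with an empty-vector control. Treat each with forskolin or vehicle.
3. Lyse with phosphatase inhibitors and immunoprecipitate through the tag. Blot for phospho-signal and total domain, keeping both within the linear range.
4. Divide each phospho-signal by the amount of domain recovered. Subtract the vehicle value from the forskolin value, then divide the mutant's difference by that of wild type. Expect a result indistinguishable from zero across independent repeats.
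5. Check that the mutant is recovered well and retains any measurable basal function, so that an empty lane cannot be explained by loss of the protein.
6. To extend the assignment to the endogenous protein, use a phospho-Ser41 antibody validated against S41A. The full-length protein may contain sites that this domain lacks.
7. If the kinase matters, test pathway agonists and inhibitors or knockouts, with known substrates as controls. The antibody's name does not identify the enzyme, and a forskolin response makes PKA a reasonable candidate.

Loss of the induced band from a well-recovered S41A construct supports assigning the signal to Ser41. No combined mutants are needed.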